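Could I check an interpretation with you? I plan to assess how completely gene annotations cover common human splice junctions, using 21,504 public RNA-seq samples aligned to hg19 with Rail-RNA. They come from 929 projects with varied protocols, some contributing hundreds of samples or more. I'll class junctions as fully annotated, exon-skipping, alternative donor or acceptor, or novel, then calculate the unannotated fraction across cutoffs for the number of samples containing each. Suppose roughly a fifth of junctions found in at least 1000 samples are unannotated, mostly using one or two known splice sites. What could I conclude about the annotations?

What registers here is a read aligning in two pieces across a gap, so I first ask what I'd see if the annotations were complete. Repeats, paralogues, genomic deletions and reverse transcriptase switching would still generate apparent junctions, some reproducibly. But to erase your result, they would have to explain most of the unannotated fifth. I wouldn't expect them mostly to land exactly on known splice sites. That pattern strongly favours real splicing, with more caution warranted for the wholly novel class.

Could a single project's protocol supply the recurrence? With some contributing hundreds of samples, it could at low cutoffs. Reaching 1000 will generally take several projects, so I doubt this dominates, and counting distinct projects per junction would show any exceptions.

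I also wonder about occasional spliceosome errors. These would use known sites, and a highly expressed gene could yield one such read in 1000 samples, which is under 5% of your collection. They could be a substantial share. They are still real splicing events missing from the annotation, however, so this limits claims about function without undoing the coverage result.

I'd conclude that the annotations you tested miss roughly a fifth of junctions recurrently detected at this cutoff, mostly alternative connections involving already known exons. I'd name the annotation versions and present the cutoff curve. The figure counts distinct junctions, so it doesn't mean that a fifth of spliced reads or functional transcripts are missing, and the missing share of reads is probably far smaller.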